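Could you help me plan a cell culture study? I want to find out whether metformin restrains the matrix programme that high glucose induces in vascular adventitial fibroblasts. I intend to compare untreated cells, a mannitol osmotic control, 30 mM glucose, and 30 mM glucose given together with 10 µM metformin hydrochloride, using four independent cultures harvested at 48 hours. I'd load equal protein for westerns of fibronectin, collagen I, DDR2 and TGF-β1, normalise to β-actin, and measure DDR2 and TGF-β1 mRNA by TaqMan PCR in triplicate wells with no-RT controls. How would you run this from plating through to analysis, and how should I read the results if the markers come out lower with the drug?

If I imagine this misleading me despite clean controls, my first suspect is that metformin lowers matrix production at any glucose concentration. None of the four groups would reveal that. It wouldn't undo a reduction under high glucose, but I'd add metformin in normal glucose before calling the effect glucose-specific. Could lower markers instead reflect energy stress or fewer cells? That matters at millimolar doses, but 10 µM is near therapeutic plasma levels and unlikely to be toxic over 48 hours, and equal protein loading largely accounts for cell number. Finally, β-actin could shift with fibroblast activation. I doubt it would move enough to create the result, and a total-protein stain would show it.

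I'd plate four independent, early-passage cultures at equal density in 5.5 mM glucose, splitting each across all groups. At roughly 70 to 80% confluence, I'd reduce serum overnight, then apply normal medium, 24.5 mM added mannitol, or 30 mM total glucose with or without metformin, keeping serum and ascorbate identical. At 48 hours I'd harvest parallel wells for protein and DNase-treated RNA.

I'd quantify blots within their linear range, following the same collagen band throughout and remembering that lysates omit protein released into the medium. For TaqMan, I'd confirm clean no-RT wells, average the triplicates and normalise to a stable reference gene. I'd analyse ΔCt and log band ratios with culture as a blocking factor and n = 4, making glucose versus glucose plus metformin the main comparison.

I think the plan will answer your question. If glucose raises the markers, mannitol doesn't, and metformin brings them towards baseline, I'd conclude that metformin restrains the matrix programme under high glucose. Because both are added together, this shows prevention rather than reversal. Lower DDR2 and TGF-β1 would fit their involvement, although showing that they mediate the effect would take knockdown or rescue.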